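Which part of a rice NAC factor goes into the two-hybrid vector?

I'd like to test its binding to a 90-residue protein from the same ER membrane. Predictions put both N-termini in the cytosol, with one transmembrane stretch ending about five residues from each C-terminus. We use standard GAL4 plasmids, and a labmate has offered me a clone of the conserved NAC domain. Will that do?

Best answer: Use all of both proteins. The conserved domain may be dispensable for binding, while cutting off the tail anchor can abolish the signal. Intact ER proteins can work selectively despite the reporters being nuclear.

Attach GAL4 N-terminally, keep the native stops, and try each as bait and prey. Add deletions ending before the helix for comparison, confirming their expression. Check specificity against empty vectors and an unrelated tail-anchored ER protein.

Not every pair necessarily needs its anchors, and evidence is limited, so those deletions will tell you about yours.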